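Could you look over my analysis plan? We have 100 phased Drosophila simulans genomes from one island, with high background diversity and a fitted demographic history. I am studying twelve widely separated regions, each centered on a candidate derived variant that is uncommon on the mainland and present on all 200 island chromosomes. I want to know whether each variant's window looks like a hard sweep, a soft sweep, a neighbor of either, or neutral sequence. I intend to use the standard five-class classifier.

Your five classes suit this question. They cause trouble when a favored allele is still segregating. A model taught only completed sweeps then tends to call a centered partial hard sweep linked, and rarely soft, so partial classes and their linked counterparts are needed. Your variants occur on every sampled island chromosome, so any sweeps they drove are effectively complete.

Go ahead and simulate about 2,000 regions per class under the island history, running sweeps to fixation. Use 11 subwindows, with selection in the middle for hard and soft classes and in a random flank for linked ones. Start soft sweeps at frequencies up to 0.20, and reproduce your missing sites and mispolarization rate. Calculate diversity, frequency-spectrum, linkage and haplotype statistics, normalize each across subwindows, and train your classifier.

Performance has varied between laboratories, so inspect a held-out confusion matrix before classifying the twelve regions. If it looks sound, read the labels normally, taking a linked call as evidence that the candidate probably hitchhiked with a nearby target.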